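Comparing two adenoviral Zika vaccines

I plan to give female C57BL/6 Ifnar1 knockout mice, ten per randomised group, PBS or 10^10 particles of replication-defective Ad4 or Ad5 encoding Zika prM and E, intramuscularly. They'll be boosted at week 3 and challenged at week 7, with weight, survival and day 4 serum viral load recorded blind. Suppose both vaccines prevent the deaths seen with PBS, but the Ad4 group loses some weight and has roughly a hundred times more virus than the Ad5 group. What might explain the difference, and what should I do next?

If I ranked Ad5 above Ad4 and later proved wrong, what would my PBS group have missed? One candidate is the host, since absent type I interferon signalling can alter T-cell and antibody responses. But both groups share that defect, adenoviral vectors still prime these mice, and both vaccines prevent death. The knockout would have to handicap Ad4 selectively enough to create a hundredfold gap. That seems unlikely, particularly as interferon tends to limit vector antigen expression, so its absence could even help.

The other candidate is effective dose. Equal particle counts need not deliver equal antigen, because preparations differ in infectivity and serotypes differ in how they transduce mouse tissue. A severalfold difference is plausible and could matter if antibody titres sit near the protective threshold. That would help explain the result, although a poor batch would not justify a verdict on Ad4 generally.

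I would read this as real protection by both vaccines, with Ad5 better at this dose in mice. Most likely, Ad5 delivers more prM and E and induces more neutralising antibody, restricting early viraemia, while Ad4 allows more replication before T cells and recalled antibody clear it. Next I would compare particle-to-infectious-unit ratios and E expression, then measure pre-challenge neutralising titres and E-specific T cells. Serum transfer and CD8 depletion would test what protects each group, and a dose titration would show whether more Ad4 closes the gap. I would not assume the same ranking in people, where tropism and existing Ad5 immunity differ.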